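Groups can differ on paper merely because different parts of them were sampled, and replication won't remove a consistent imbalance.

For example, slow-growing mutant cells occupy less of the developing wing in male flies than in females. The reason is unknown, but a male-heavy sample makes the cells look less competitive. The remedy is to compare within one sex.

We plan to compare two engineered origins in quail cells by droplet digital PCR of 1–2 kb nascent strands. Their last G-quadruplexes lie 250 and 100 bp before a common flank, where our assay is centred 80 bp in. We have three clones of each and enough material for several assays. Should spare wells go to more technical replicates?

The cases line up as follows.

| Fly wings | Origins |
|---|---|
| Sex of larva | Distance from motif |
| Unequal sex ratios | Readings at 330 and 180 bp |
| False weakness | Possible false strength of the shorter origin |

More repeats could simply make a biased ratio precise. Unlike larvae, the readings cannot be sorted afterwards, because each construct is sampled at only one distance.

In chicken cells, long nascent strands can give about twice the signal when an amplicon moves under 200 bp closer to the motifs. Quail needs checking, so spend the wells on new assays centred 230 and 380 bp into the flank. Calibrate all three on each line's genomic DNA, then compare the origins at the matched distances of 330 and 480 bp.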